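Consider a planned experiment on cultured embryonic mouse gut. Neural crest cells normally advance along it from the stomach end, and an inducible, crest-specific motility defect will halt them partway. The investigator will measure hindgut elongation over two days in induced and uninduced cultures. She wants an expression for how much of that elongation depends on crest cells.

Most people would begin with C − B, where C is mean control elongation and B is elongation with migration blocked. Yet the block makes two changes. The hindgut loses its crest cells, and the upstream gut retains cells that can still secrete and signal.

To separate these, let R be elongation in gut with no crest cells. Adding and subtracting R gives

C − B = (C − R) + (R − B).

The first term is the effect of removal, including any side effects. The second is the gap between removing the cells and stranding them, which two groups cannot reveal. That gap can be positive for nerve cord condensation in fly embryos with Rac-trapped hemocytes. In mouse gut it is only a possibility, so measure it.

Prepare crest-free cultures and verify absence along their full length. Image about ten age-matched guts per condition for elongation, cell position and damage. If B matches R, either will do. If B exceeds R, investigate escaping cells, diffusing products or harm from removal. If B falls below R, report C − R.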